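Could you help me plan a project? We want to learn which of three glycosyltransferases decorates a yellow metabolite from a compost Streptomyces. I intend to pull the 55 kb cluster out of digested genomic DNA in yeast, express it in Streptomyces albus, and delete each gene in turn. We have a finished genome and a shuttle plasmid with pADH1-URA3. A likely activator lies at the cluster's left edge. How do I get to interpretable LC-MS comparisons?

Every comparison depends on one complete clone, so put your effort into the capture vector. The customary 50 bp hooks between pADH1 and URA3 may give you no clones, and that gap tolerates only about 130 bp. Long arms without counter-selection mostly give empty plasmid. Use long arms on either side of the whole cassette.

1. Set boundaries that include the full upstream regions of the outermost genes. Clipping your activator's promoter could silence the parent clone and every mutant.
2. Choose a digest that leaves this region intact, and amplify roughly 1 kb at each boundary within that fragment.
3. Join pADH1 to URA3 through a short linker, removing any stuffer by overlap PCR. Include a site, such as PmeI, found nowhere in the arms or backbone.
4. Remove the backbone's existing cassette. Use overlap assembly to insert left arm, promoter, cut site, URA3 and right arm, with the arms ordered and oriented as in the chromosome.
5. Open the site and transform ura3 yeast spheroplasts with 0.1–0.2 µg vector plus 2–4 µg digested genomic DNA. Select for the backbone marker with 1 mg/ml 5-FOA present. End joining rebuilds a working URA3 and is lethal, whereas recombination at both arms swaps the cassette for your cluster.
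6. Check both ends and the middle by PCR, however few colonies appear, and confirm plasmids by restriction digestion. The design has had too little testing to promise a success rate. If most clones are empty, check that the uncut construct makes yeast sensitive to 5-FOA.
7. Transfer a verified clone into S. albus and confirm production against an empty-backbone control.
8. Only then make in-frame deletions, compare their extracts with the parent's for loss of a sugar, and complement each mutant that shows a change.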